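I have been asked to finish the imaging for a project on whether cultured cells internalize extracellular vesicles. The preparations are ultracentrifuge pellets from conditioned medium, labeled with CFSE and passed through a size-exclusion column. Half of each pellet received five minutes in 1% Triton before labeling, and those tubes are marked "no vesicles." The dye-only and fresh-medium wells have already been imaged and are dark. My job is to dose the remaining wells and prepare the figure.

I will first compare the Triton and untreated eluates by particle count, fluorescence, and electron microscopy, because "no vesicles" is only an assumption. Vesicles may survive brief lysis, and protein aggregates can bind CFSE and elute alongside them. Either could keep cellular signal near the untreated level, and my dark wells exclude neither. Bilayers would call for piloting stronger lysis, while fluorescent particles without bilayers would suggest further purification. These precautions are not proven fixes. If the signal persists unexplained, my caption will say "cell-associated CFSE-labeled material."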